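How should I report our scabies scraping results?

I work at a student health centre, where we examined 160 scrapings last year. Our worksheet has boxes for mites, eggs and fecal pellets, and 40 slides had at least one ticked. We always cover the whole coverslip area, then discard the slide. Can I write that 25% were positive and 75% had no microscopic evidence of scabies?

**Best answer:** Ask your readers what they did with severed legs, mouthparts, body pieces and hatched shells. Scrapings often contain these without anything intact, and your worksheet gives them nowhere to go. Unless they were reliably counted, write: "Mites, eggs or fecal pellets were recorded in 25%, a lower bound on microscopically confirmable scabies. The remainder had none of these recorded. Fragments were not recorded separately." You might be missing as many as a third of positives, though support for that figure is thin. Find out by adding separate, illustrated boxes for mite fragments and eggshell fragments.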